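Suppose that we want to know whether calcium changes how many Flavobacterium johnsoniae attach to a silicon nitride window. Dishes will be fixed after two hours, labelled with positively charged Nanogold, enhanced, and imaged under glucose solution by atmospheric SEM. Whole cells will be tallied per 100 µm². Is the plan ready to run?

Drying damage, the familiar worry in electron microscopy, cannot arise in a specimen that stays submerged. A subtler issue is that anything faintly labelled will be recorded as missing. Conditions that suit an easy target can fail a demanding one, as when the membrane-linking complex CORVET seems inactive on a lipid recipe sufficient for its relative HOPS.

That failure requires a target weaker than those the method handles. Released vesicles are such targets: gold leaves them indistinct, probably by depositing too little metal, so counting them takes a further stain of osmium, thiocarbohydrazide, osmium, uranyl acetate and lead. This tally, however, includes only whole cells, which gold outlines clearly. Run it as written, with 6 µM Nanogold for 20 minutes and ten minutes of enhancement.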